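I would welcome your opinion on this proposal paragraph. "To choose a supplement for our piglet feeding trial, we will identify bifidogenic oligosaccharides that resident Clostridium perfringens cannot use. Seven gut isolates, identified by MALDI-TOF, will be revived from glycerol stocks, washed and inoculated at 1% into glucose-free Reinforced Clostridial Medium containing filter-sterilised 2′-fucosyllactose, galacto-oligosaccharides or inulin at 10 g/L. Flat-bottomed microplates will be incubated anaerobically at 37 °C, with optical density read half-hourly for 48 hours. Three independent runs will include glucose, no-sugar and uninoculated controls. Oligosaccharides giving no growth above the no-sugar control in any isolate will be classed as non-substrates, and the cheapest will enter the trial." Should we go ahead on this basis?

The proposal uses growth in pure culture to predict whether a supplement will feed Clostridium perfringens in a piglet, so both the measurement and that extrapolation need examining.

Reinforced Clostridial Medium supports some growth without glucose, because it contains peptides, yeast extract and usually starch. Would an isolate capable of using an oligosaccharide necessarily show it against that background? The glucose control cannot settle this, because oligosaccharides need additional enzymes or transporters, whose production often depends on the other nutrients present. In a rich base, cells might level off before making them, or use the sugar too slowly to add visible turbidity. All seven isolates could then look negative in all three runs, since every well shares the same base. Because a negative qualifies a supplement, the piglets could be fed something that their C. perfringens can use. Washing and filter sterilisation deal with carry-over and heat hydrolysis, but leave this risk untouched.

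Masking is not certain, but it justifies two changes before going ahead. Run the screen in parallel in a second, starch-free base, such as yeast-Casitone medium, with its own controls. Then compare 48-hour supernatants with uninoculated medium by thin-layer chromatography. Only an oligosaccharide that stays intact and adds no growth in both media should be considered for the trial.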